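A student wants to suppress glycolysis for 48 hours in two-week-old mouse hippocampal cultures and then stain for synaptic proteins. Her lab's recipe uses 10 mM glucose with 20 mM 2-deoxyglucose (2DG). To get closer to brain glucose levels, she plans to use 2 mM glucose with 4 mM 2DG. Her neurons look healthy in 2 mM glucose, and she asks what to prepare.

Start at 10 mM glucose with 20 mM 2DG, and go lower only after testing survival in the actual mixture.

**1. Why might 2/4 mM kill more neurons despite containing less inhibitor?**

At a fixed 1:2 ratio, death over two days rises as absolute glucose falls. A plausible but untested reason is that transporters become less saturated, leaving too little glucose flux for survival. The evidence is thin, so she must locate the threshold herself.

**2. Doesn't their health in 2 mM glucose settle the matter?**

No. A supply that suffices alone can become inadequate once 2DG competes with it.

**3. How should she choose?**

She should test 10/20, 5/10 and 2/4 mM alongside each glucose level alone and controls with mannitol replacing 2DG. At 48 hours, she should divide propidium iodide-positive nuclei by Hoechst-positive nuclei, repeating across independent preparations. She then picks a mixture without excess death, confirms survival beyond 48 hours, and checks that it lowers NADH/NAD+ after about two hours. If cells die, she should try more glucose.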